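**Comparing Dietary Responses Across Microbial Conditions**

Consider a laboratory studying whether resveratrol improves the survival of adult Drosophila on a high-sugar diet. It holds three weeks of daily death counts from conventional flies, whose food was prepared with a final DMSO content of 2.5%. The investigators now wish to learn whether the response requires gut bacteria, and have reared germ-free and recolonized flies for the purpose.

The solvent should be reduced first. A 2.5% concentration that conventional flies tolerate can be lethal without microbes, masking any benefit of resveratrol. A solvent-free control detects this loss but cannot undo it.

All groups, including a fresh conventional cohort, should therefore receive 0.25% DMSO or less. At 0.25%, the stock concentration equals the final dose divided by 0.0025. Because this guideline rests on one strain, and recolonized flies may also be sensitive, each microbial condition needs its own comparison of vehicle and solvent-free food. If the vehicle shortens survival, reduce it and repeat before interpreting doses.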